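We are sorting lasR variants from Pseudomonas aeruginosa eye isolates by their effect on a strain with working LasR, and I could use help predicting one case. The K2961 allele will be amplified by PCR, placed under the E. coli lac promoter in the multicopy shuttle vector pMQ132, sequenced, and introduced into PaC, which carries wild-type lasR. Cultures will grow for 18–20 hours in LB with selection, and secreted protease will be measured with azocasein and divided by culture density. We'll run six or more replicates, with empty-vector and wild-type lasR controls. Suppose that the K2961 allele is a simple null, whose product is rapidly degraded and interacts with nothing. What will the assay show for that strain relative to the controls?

The K2961 strain should give essentially the same protease activity per unit density as the empty-vector control. The wild-type lasR plasmid should give a similar or higher value, depending on whether LasR is still limiting in stationary phase.

PaC's chromosomal lasR continues to drive lasB and the other quorum-regulated proteases. A product that is rapidly degraded and interacts with nothing cannot form inactive dimers, occupy promoters or sequester autoinducer, so extra copies neither add to nor subtract from that activity. The burden of the vector and selection is shared with the empty-vector strain.

Could a chance mutation during construction shift the result? Sequencing catches PCR errors in the insert, and a host mutation affecting protease would have to be present in the particular colony you pick. That is rare in a routine transformation, and drawing your replicates from a few independent transformants covers it.

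Expect a ratio near 1 against empty vector, which classes K2961 as recessive, with no dominant-negative effect.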